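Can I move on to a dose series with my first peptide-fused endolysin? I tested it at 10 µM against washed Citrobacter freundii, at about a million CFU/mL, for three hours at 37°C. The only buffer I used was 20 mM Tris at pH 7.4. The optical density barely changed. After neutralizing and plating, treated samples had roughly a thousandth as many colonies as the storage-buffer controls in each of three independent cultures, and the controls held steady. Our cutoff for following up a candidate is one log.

Yes, go ahead in the buffer you are using.

Having tried only one buffer becomes a problem when viable counts show no killing and you are about to discard the protein. Tris at pH 7.4 can mask a fusion that works in HEPES or at a slightly higher pH, so such a negative calls for combinations of buffer, pH and incubation time. Your counts fell about a thousandfold, which shows that your conditions let this enzyme work. You have no negative to explain. The steady optical density is no objection, because dead cells can still scatter light and such a dilute suspension barely registers anyway.

Run an ordinary titration as follows.

1. Prepare washed cells at the same density in the same Tris, checking its pH at 37°C.
2. Set up 2.5, 5, 10, 20 and 40 µM enzyme. Top up with storage buffer so that every tube receives the same volume, and include a tube with storage buffer alone.
3. Plate a starting sample, incubate for your usual three hours, and then neutralize, dilute and plate as before.
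4. Work out log10(control CFU/treated CFU) at each dose, provided the control has stayed viable.
5. If a plate is empty, put the detection limit in place of the treated count and report the reduction as a lower bound. Plating 0.1 mL of undiluted sample gives a limit of 10 CFU/mL, and any dilution in neutralizer raises that proportionally.
6. Repeat with three independent cultures, and choose the lowest dose that reliably gives the killing you need. Look at the whole curve, since more enzyme does not always kill more.

Report the activity together with the strain, buffer, temperature and time. If you later have a practical use in mind, test its conditions separately. For now, your candidate has comfortably passed your cutoff.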